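Watch well-fed Syrian hamsters in the cold for a month and you might decide that they can't hibernate. You'd be wrong. Hibernation is optional for them, and food shortage is a powerful prompt that you haven't provided.

You could also dismiss a peptide that loosens sodium channels from their anchors, because resting neurons ignore it. Sensitise them and it cuts conductance, probably because extra channels now depend on anchoring. Both tests leave out the circumstance that brings the effect into play.

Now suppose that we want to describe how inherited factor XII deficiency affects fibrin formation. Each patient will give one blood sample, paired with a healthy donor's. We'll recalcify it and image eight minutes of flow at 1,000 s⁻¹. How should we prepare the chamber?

We're choosing how hard to push a system, and a missing part goes unnoticed if we scarcely push. Plain collagen is our fed hamster. Even healthy blood makes little fibrin on it, so patients could look misleadingly normal.

You'd expect tissue factor to bypass the defect, but when immobilised it can widen the gap. Patient evidence is thin and labs disagree, so pilot this first. Coat paired collagen spots at 50 µg/mL and overlay the downstream one with about 500 pM tissue factor. Tune it until healthy blood forms fibrin mostly after minute four, and check that blocking factor XIIa with 40 µg/mL corn trypsin inhibitor reduces it. Then make that spot your primary comparison, using absolute differences in coverage.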